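An airway physiologist adding S0859, a bicarbonate uptake blocker, would naturally assume that the current across the cell layer simply declines. First, however, it rises briefly, probably because chloride channels open. A curve fitted from the moment of addition blends both responses and understates early inhibition.

An embryologist might similarly trust Smad6 to silence only BMP signalling in sea urchins. Slightly higher doses also silence responses to another signal, Nodal, probably through related machinery, so the embryo changes more than BMP loss explains. In both cases, one readout conceals two actions.

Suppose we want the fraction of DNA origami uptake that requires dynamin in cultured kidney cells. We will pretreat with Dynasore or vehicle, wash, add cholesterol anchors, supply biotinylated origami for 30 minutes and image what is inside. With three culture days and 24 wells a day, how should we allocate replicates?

Again, a single difference is being assigned to a single target, and replication cannot separate effects that recur together in every well. Dynasore corresponds to the blockers above, entry to their intended target, and attachment to the bystander. Because attachment helps uptake, losing it would inflate dynamin's share, as in the embryo.

Endocytosis inhibitor pretreatment lowers both binding and uptake of DNA nanospheres in endothelial cells, even with synthetic anchors. Nobody knows why, and in kidney cells it is only a suspicion, but budget for both signals falling. Each day, give six wells to Dynasore, six to vehicle and twelve to an origami dilution series in vehicle. Stain external and internal particles in different colours, and plot internal against surface signal. Credit impaired entry only if treated cells fall below the vehicle curve across days.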